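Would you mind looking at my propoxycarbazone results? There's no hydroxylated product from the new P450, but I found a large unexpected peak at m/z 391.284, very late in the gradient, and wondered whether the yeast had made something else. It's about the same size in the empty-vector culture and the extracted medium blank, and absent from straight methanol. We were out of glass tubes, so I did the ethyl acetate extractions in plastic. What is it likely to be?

It is almost certainly the plasticiser bis(2-ethylhexyl) phthalate (DEHP), or an isomer. Protonated DEHP is at m/z 391.2843 and elutes very late. Equal amounts in the medium blank rule out a yeast product, and the clean methanol points to the extraction.

- Ethyl acetate contacting the tubes, caps or tips is the likeliest source. Use solvent-rinsed glass with PTFE-lined caps, and avoid Parafilm.
- The ethyl acetate or evaporator tubing could also contribute. Dry down equal volumes of solvent held in glass and in your plastic tubes. If both give the peak, try a fresh bottle, then check the nitrogen line.

A fragment at m/z 149.023 and a sodium adduct at 413.266 in your existing data would support the assignment.

The phthalate is unlikely to be hiding hydroxy-propoxycarbazone, which should elute much earlier. Before calling the P450 inactive, though, check parent recovery. Propoxycarbazone is acidic and extracts poorly unless the medium is well acidified, and a hydroxylated product would fare worse. The simplest repeat is to skip extraction, mix the culture with an equal volume of acetonitrile, spin, and dilute the supernatant for injection. Include a known active P450 with its substrate. If that works and yours still gives nothing, check expression by western blot or CO difference spectrum, then retest in microsomes with NADPH. Whole cells can miss activity toward one herbicide even when they oxidise another, possibly because of poor uptake.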